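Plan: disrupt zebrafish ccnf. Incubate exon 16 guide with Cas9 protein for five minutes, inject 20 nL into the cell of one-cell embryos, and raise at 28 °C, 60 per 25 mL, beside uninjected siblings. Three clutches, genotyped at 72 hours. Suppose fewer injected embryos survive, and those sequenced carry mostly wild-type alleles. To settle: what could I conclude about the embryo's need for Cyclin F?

My first temptation is to read this as selection: edited embryos die, leaving wild-type survivors. Before accepting that, I need to ask what else would kill injected embryos, and the volume stands out. A usual injection is about 1 to 2 nL. Twenty nanolitres makes a sphere roughly 340 µm across, about half the width of the embryo and comparable in scale to the cell itself. I would expect rupture, leakage and failed cleavage whatever the guide targets. The survivors would tend to be those in which the injection missed or leaked out, so they would carry mostly wild-type alleles. That reproduces both observations without any role for Cyclin F, and uninjected siblings cannot reveal it.

Could Cas9 protein itself be the toxic part? It is normally well tolerated at working doses, and five minutes is a reasonable time for complex formation. Tenfold or greater overdosing might add harm, but that comes back to the volume, and switching to mRNA would not fix it.

I also have no evidence that the guide cuts efficiently. Wild-type survivors are just what a weak guide would give, and even successful cuts as late as exon 16 could leave a partly functional protein.

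So I could conclude nothing about the embryo's need for Cyclin F, and I would read the deaths as most likely injection damage. I would check whether 20 nL is a slip for 2 nL, calibrate droplets in oil, and repeat at about 1 nL beside a matched Cas9 and control-guide injection. I would record when deaths occur and genotype embryos early, including dying ones, to measure editing before selection. Guide-specific loss, reproduced with an independent guide in an earlier exon, would then suggest a requirement, which I would confirm from genotype ratios in heterozygote crosses, allowing for maternal Cyclin F masking an early role.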